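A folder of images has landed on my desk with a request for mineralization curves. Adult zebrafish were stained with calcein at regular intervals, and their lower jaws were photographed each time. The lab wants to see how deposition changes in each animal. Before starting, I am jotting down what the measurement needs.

These pictures arise from dye in two places: bone, and the dead keratinized caps of breeding tubercles in the overlying skin. Cap signal vanishes within a day of shedding and returns after 7–14 days, so whole-jaw curves could rise and fall while bone stays unchanged. No baseline subtraction can follow that. I will mark every tubercle site seen on any date, stained or not, and exclude those sites and their glow throughout. Where I have stacks, I will mask the epidermis before projecting. Sections can confirm that what remains is bone.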